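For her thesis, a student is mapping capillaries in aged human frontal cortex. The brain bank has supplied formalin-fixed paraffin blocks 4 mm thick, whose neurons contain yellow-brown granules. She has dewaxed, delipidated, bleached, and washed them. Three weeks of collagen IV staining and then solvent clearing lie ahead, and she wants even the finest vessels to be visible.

Her images will combine antibody fluorescence with light from leftover pigment.

**What should she do next?** Before staining, she should apply 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, for three hours in darkness. Two hour-long PBS washes and an overnight wash follow.

**Why not quench last, as with sections?** That would dim her capillaries too, whereas early quenching lasts through staining and clearing.

**Is success guaranteed?** No, other groups' experience is mixed. She should compare signal and background in identically imaged treated and untreated pieces, including no-primary controls.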